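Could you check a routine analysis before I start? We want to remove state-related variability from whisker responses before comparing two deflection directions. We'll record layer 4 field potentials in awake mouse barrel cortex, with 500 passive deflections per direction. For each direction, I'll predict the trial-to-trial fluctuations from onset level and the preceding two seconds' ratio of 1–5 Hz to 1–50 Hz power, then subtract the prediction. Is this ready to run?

Almost. Your correction depends on one number summarising brain state, and the definition of that number comes from anesthetized animals. When a summary is carried into new conditions, it can omit variation that now matters. Whatever it omits stays in the data after the correction, looking like noise.

Quiet and active waking differ at frequencies up to about 20 Hz, which is probably why a numerator ending at 5 Hz predicts less well in awake mice. You would subtract too little, leave avoidable scatter in both sets of responses, and perhaps miss a small difference between directions.

The conventional band understates how much of the response is predictable, so fit the band for each recording. Set aside 30% of trials. Keep the denominator at 1–50 Hz, and try several lower limits starting at 1 Hz, with upper limits from 5 to at least 40 Hz. Don't stop at 10 Hz, since the best band is typically near 1–27 Hz. Choose by five-fold cross-validation within the training trials.

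On the reserved trials, check that the gain over 1–5 Hz exceeds two resampling standard errors and that shuffled trials give no prediction. Then do your subtraction with the chosen band, and report that band alongside the variance explained.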